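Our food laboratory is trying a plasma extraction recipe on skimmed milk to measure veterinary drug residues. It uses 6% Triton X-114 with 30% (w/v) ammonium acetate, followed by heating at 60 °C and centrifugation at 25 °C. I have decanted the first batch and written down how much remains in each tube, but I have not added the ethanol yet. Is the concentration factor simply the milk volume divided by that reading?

Dividing now could understate the factor your extraction can deliver, because the reading may include salty water. In plasma, 20–30% ammonium acetate can put the surfactant between two aqueous layers. Decanting leaves the deeper one in place, so you would be dividing by Vs + Vlower when you want only the surfactant volume, Vs. If a quarter of your remainder were water, your factor would come out a quarter too low. That water would also dilute the residues and take salt into your analysis.

The pattern rests on one plasma system, and milk may behave differently. Fortunately, you can still check, so hold off on the ethanol.

1. Prepare one more milk tube and examine it before pouring. Count its layers and see where the viscous material sits. Re-spin your existing tubes and examine those too.
2. Decant any upper aqueous liquid and keep it.
3. Wherever there is watery liquid under the surfactant, push a microsyringe needle through to the base of the tube. Draw slowly, stopping before the viscous phase enters the needle. This removal is the essential addition to your procedure.
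4. Centrifuge once more to confirm that no separate aqueous liquid remains.
5. Measure Vs, and only afterward add a known volume of ethanol.
6. Divide milk volume by Vs for the theoretical factor, stating that it is based on milk rather than the whole mixture. Divide again by your dilution factor for the final solution.

Test the removed liquids for your drugs, determine recovery from spikes made before and after extraction, and examine matrix effects independently. Close replicates cannot replace the inspection, since each may hold the same excess water.

For future batches, see whether 10% salt recovers enough. If it gives just two layers with the surfactant lowest, your original pour-and-measure routine will do.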